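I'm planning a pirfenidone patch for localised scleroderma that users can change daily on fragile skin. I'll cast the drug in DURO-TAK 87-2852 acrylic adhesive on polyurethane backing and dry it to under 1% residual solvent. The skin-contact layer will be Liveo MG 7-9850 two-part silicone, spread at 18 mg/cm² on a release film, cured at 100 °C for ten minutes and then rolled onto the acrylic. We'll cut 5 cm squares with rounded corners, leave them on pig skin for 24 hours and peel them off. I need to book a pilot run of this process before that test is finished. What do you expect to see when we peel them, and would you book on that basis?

The patch has a polyurethane backing, a drug-loaded acrylic and roughly 180 micrometres of soft silicone gel against the skin. On removal, the pull must pass through every interface, and the weakest one will separate.

Pirfenidone or acrylic residues might interfere with a platinum-catalysed cure, but the silicone is cured separately, so that is unlikely here. Ten minutes at 100 °C is plausible for such a thin layer, and the drug never experiences that heating step. Low residual solvent makes serious softening of the acrylic unlikely, while rounded corners should limit edge lifting. Acrylic should also grip polyurethane adequately.

The two faces of the silicone have quite different partners, however. One spends 24 hours conforming to the furrows of skin, which it is designed to grip. The other meets a smooth, chemically dissimilar acrylic only after crosslinking is complete. Cured silicone has very low surface energy, which is why acrylic adhesives peel readily from siliconised liners. Rolling will give contact and some tack, but little interpenetration or chemical bonding, and there is no primer or porous layer to anchor the gel.

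The silicone's gentle adhesion to skin works in the design's favour, but only helps if its hold on the acrylic is reliably stronger. Nothing in this process ensures that. Successful transfer from the release film would show only that the gel prefers acrylic to a surface made to release it. The laminate could therefore look sound during manufacture and wear, then separate when pulled. For daily use on fragile skin, having to rub off retained gel would defeat its purpose.

I expect the backing and acrylic to lift away while silicone remains on the pig skin, in patches or as a sheet, on at least a substantial share of the squares. I would not book the pilot for this process. I would let the 24-hour peel finish and inspect the separated faces for bare acrylic, which would identify anchorage as the step needing redesign. This is a forecast from the materials, and I am moderately confident in it, enough to hold the booking.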